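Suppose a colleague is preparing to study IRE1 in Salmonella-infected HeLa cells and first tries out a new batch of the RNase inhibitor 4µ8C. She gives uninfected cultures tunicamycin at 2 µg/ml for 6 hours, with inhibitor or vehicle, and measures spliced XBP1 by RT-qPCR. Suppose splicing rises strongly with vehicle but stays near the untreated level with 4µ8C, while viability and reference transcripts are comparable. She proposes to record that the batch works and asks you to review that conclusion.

Her conclusion is sound. Low splicing becomes misleading when it is taken to mean that all of IRE1 is silent. In epithelial cells infected with Salmonella, the sensor can be phosphorylated and signal to JNK without any increase in spliced XBP1. Laboratories differ on that result, so she should check it with phospho-IRE1 and total IRE1 blots when she reaches her infections.

These cultures, however, contain no bacteria. The stimulus is tunicamycin, and the strong response with vehicle shows that the cells can both cut and rejoin the XBP1 transcript and that her primers detect the product. Comparable viability and reference transcripts argue against dead cells or poor RNA as the reason for the lost signal.

Her claim is also about exactly what the assay measures. She wants to know whether 4µ8C blocks splicing, and a phosphorylation blot would not settle that, because IRE1 can remain phosphorylated while its RNase is inhibited. Accept the RT-qPCR result and record the batch as effective at the concentration tested.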